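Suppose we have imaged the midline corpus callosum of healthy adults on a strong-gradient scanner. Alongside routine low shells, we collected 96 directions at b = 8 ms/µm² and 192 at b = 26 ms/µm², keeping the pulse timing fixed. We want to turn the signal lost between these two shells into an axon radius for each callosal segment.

Water inside a narrow cylinder contributes the same radius-dependent attenuation to every angular order of the high-b signal. For pulse duration δ ≫ r²/D₀ and negligible extracellular signal,

S ≈ f·exp(−κr⁴)·exp(−bD∥cos²θ), with κ = 7γ²G²δ/(48D₀).

Here f is the signal fraction, θ the gradient–fiber angle, γ the gyromagnetic ratio, G the gradient amplitude, and D₀ ≈ 2.5 µm²/ms. Fit the axial diffusivity D∥ from the low shells.

Projecting onto harmonic orders zero and two gives the spherical mean and spherical variance:

SM ∝ exp(−κr⁴)/√b

SV ∝ exp(−κr⁴)·(2bD∥ − 3)/b^(3/2).

Thus y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) decay identically. Dividing across shells removes the constants, leaving r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) for either.

Compute both radii in coherent segments at SNR of roughly 100 and test their paired differences. An additional compartment can break the equality while leaving each radius repeatable, so rescanning cannot expose it. Isotropic somas vanish at order two, but imperfectly isotropic glial processes survive, enlarging both estimates and typically SM more.

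If a gap persists across plausible diffusivities, report two effective MR radii. Glia remain an unproven explanation.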